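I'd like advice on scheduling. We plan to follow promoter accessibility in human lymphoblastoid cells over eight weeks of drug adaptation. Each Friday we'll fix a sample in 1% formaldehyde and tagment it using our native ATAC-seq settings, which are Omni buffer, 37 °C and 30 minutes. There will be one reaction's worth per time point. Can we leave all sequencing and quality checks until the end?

That schedule commits every sample to conditions worked out on a different preparation before you see any data. A new kind of input may work best elsewhere, and uniform treatment then just makes it uniformly weak. People screening RNA polymerases meet this when they use the standard enzyme's alkaline buffer and overlook relatives that need mild acid.

Your fixed nuclei are those relatives, with temperature in place of pH. You would sacrifice promoter signal, might miss modest changes, and would have nothing left to repeat.

After fixation, tagmenting at 55 °C gives about 1.5-fold higher enrichment at transcription start sites, even though it hurts native nuclei. The evidence is from a single line, so put a sequenced pilot before week one. Split spare fixed nuclei between 37 °C and 55 °C, and compare enrichment, mitochondrial fraction and reads in pooled peaks together, as the last alone would hide the gain. If it's confirmed, use 55 °C for all eight weeks, because switching midway could mimic adaptation. You can then sequence the series together, allowing for extra mitochondrial reads and slightly reduced enhancer coverage.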